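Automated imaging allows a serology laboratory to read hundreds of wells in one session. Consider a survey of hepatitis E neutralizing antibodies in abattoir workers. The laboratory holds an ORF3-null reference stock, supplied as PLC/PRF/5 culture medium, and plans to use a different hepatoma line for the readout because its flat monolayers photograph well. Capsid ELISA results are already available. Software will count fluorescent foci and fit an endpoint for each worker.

Antibody access is determined before the inoculum touches the plate. Although ORF3 normally directs envelopment, PLC/PRF/5 cells export the null mutant efficiently inside a membrane that excludes anti-capsid antibodies. This shielding belongs to the particle and should persist whichever cells or instrument provide the readout. Using the stock directly therefore risks classifying seropositive workers as negative.

**Preparation.** Treat the mutant like wild type. Bring clarified medium to 1% sodium deoxycholate by adding one volume of a 10% (w/v) solution in water to nine volumes of sample, and reserve a mock-treated control. After 2 hours at 37°C, recover the virus as the retentate of a 50 kDa polyethersulfone unit spun for 10 minutes at about 3,300 × g. Sedimentation alone leaves the envelope intact.

**Readout checks.** Expose the imaging cells to virus-free medium carried through the same procedure, and introduce buffer exchanges if they suffer. Verify that the treated virus forms countable foci on them. Experience is confined to a single genotype 3c strain read on PLC/PRF/5 cells, and the mutant propagates poorly in some lines, notably A549/D3. Determine the dose from this post-treatment titration, since genome counts overstate the mutant's infectivity relative to wild type.

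**Validation.** Challenge both preparations with established positive and negative sera. Shielding is indicated when graded neutralization appears only with treated virus. Sporadic infection across the positive serum's whole range suggests surviving envelope. For physical confirmation, measure viral RNA across 10–60% iodixanol gradients after 4 hours at 255,000 × g and 4°C. Expect a shift from approximately 1.17 to 1.24 g/mL, and give the shift more weight than either value.

**Measurement.** As starting conditions, incubate about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C. Inoculate, stain and image the plates, then report the reciprocal dilution that reduces foci by 50%. These endpoints describe activity against exposed capsid and do not show that a worker is protected.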